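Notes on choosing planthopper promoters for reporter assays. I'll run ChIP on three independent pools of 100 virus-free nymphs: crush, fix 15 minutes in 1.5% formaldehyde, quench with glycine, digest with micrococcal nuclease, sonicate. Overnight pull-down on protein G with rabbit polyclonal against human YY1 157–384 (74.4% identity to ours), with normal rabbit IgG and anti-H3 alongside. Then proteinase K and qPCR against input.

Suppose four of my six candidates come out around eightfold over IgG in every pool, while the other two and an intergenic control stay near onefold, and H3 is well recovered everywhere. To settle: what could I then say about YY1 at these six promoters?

An antibody against human YY1 might fail to capture the crosslinked insect protein. However, general failure would leave all six promoters near background, whereas four are reproducibly enriched. A polyclonal against a long region with 74.4% identity should also recognise several shared epitopes. Masking at individual promoters remains possible, but nothing here suggests it.

The converse risk is enrichment without YY1, through sticky open chromatin or recognition of a related protein. Nonspecific recovery would have to reach eightfold over IgG while sparing two other promoters and the intergenic site, which is unlikely. Good H3 recovery also argues against loss of the negative regions during digestion. Cross-reaction is not formally excluded, though the YY1 orthologue is the likeliest target, and loss of signal after knockdown would confirm its identity.

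The results would support YY1 association with four promoters in virus-free nymphs, with no detectable association at the other two under these conditions. Those two could still be bound in a small cell population or at another stage. The four are sensible choices for reporter assays. ChIP alone does not establish direct DNA contact, activation or repression, so motif mutation and altered YY1 levels in the reporters are the next tests.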